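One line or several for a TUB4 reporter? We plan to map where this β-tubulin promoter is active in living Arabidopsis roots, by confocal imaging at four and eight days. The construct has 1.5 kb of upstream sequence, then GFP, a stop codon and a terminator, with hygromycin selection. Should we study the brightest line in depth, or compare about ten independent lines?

Best answer: A tubulin reporter raises the question of whether the signal depends on joining a polymer. Where it does, a tissue that incorporates the tagged protein poorly can appear to lack filaments. Wild-type GFP-TUB4 behaves this way, marking microtubules in shoots while staying cytosolic in roots. Extra lines are unlikely to rescue it, and the remedy is to change Thr166 to alanine.

That failure requires a tagged tubulin, however, and your construct encodes GFP alone. Nothing has to assemble, and diffuse fluorescence is the intended readout.

So take the customary route and compare about ten lines, since insertion position can distort any one pattern. Image them with matched settings and report what they share. T166A is for making a TUB4 fusion enter root microtubules, and your construct can go ahead unchanged.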